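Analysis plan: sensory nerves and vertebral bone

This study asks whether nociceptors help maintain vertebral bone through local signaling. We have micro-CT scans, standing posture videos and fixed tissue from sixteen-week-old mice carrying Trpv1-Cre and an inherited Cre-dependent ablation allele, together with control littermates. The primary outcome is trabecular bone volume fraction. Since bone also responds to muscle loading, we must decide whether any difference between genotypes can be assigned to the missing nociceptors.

The customary control pairs lumbar parvalbumin counts with leg spindle staining, but it would overlook the proprioceptors most relevant to spinal loading. Proprioceptor subtypes express different genes according to their target muscle. Through embryonic Trpv1 expression, our driver recombines in a group that innervates back muscles and synapses in the median motor column.

Fractional loss in a ganglion equals subtype share multiplied by the fraction of that subtype killed. With back-type shares near 10% at L3-L4 and 60% in mid-thoracic ganglia, a 50% kill would give declines of about 5% and 30%, respectively. We will therefore compare genotypes by muscle target.

1. **Ganglia.** We will count parvalbumin/Runx3 neurons per ganglion, analyzing T6-T9 and L3-L4 separately. Runx3 helps exclude cutaneous mechanoreceptors.
2. **Muscles.** Matched regions of erector spinae and tibialis anterior will be labeled for VGLUT1 and neurofilament. Innervated spindles and tendon organs will be reported as totals, so that spindles that never formed register as a deficit.
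3. **Spinal cord.** Thoracic and lumbar sections will be labeled for VGLUT1 and ChAT. Boutons on motor neuron somata and proximal dendrites will be scored by column, with lumbar sections providing an internal median versus lateral comparison.
4. **Ambiguous counts.** We will pair parvalbumin with in situ probes for Tox (back), C1ql2 (abdominal) or Gabrg1 plus Efna5 (limb), after confirming that these developmental markers work in adult controls.
5. **Expected loss.** A reporter cross will give the recombined fraction of proprioceptors at each level, which adult TRPV1 staining cannot supply. The lineage may include only some back proprioceptors.

If back and limb measures are both preserved, we will treat proprioceptor loss as an unlikely explanation for bone differences. If thoracic counts, back endings and median column boutons are reduced, we will not assign those differences to nociceptors alone, however normal the limbs appear. Because the postural effect of such loss is unestablished, we will examine the videos and report altered loading as a possible contributor.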